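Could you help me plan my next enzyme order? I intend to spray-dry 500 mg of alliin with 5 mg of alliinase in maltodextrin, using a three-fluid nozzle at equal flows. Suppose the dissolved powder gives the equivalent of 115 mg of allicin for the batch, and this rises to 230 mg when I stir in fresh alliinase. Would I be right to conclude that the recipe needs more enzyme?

Yes, you would. More enzyme is useless when the alliin itself has gone missing, as happens when alliinase runs through the inner channel in maltodextrin at equal flows. That shortfall persists after fresh enzyme is added. Yours would vanish, since 230 mg is the full yield from 500 mg of alliin at 0.46 mg per mg. All your substrate would therefore have survived, with too little active enzyme to convert it. Half yield is what to expect at your 1:100 ratio. Order enough for 50 mg of alliinase per batch, which brings you to 1:10.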